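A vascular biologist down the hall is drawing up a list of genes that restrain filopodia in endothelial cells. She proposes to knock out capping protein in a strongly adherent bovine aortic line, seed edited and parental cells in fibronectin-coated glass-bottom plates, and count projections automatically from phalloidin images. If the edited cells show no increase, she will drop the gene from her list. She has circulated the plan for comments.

The rule for dropping the gene needs to change, because it rests on a single, strongly adhesive coating. NIH 3T3 fibroblasts lacking capping protein would fail her test. They produce numerous filopodia on bare glass or poly-L-lysine, but on fibronectin they produce abundant stress fibers and oversized, more numerous focal adhesions instead. The effect is established in those fibroblasts. It may or may not extend to her endothelial line, and she can find out within the same plate.

1. Treat half the wells with 20 µg/mL fibronectin for one hour, and leave the others as bare glass. This is the addition that matters most.
2. Seed edited and parental cells in both kinds of well, so that each surface has its own baseline.
3. Use one serum concentration and one plating time throughout, so that neither is confused with a surface effect.
4. Rinse and fix gently. A vigorous plate washer can strip weakly attached knockouts from glass.
5. Stain with phalloidin, count filopodia per cell, and calculate edited minus parental for each surface separately.
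6. Film some unfixed wells and confirm that the projections advance outward. Counting software can mistake the retraction fibers of poorly attached cells for filopodia.

A wider gap between genotypes on glass demonstrates masking, though it leaves the reason open, and both surfaces should then stay in the assay. A clear gap of about equal size on both means fibronectin will do for later work. No gap on either calls for a round on poly-L-lysine, because uncoated glass accumulates matrix proteins and could still hide the response. Any negative entry on her list should specify the surfaces examined.

Masking cannot manufacture an increase, so a clear positive needs no second surface, even if it comes from fibronectin. She should add the uncoated wells and keep the gene if any surface shows a clear excess.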